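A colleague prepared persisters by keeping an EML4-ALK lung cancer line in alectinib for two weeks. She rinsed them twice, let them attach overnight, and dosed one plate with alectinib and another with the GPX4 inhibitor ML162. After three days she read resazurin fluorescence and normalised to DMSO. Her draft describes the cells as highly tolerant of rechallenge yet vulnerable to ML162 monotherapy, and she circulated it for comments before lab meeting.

Curves like these come from dividing treated wells by vehicle wells, so their meaning depends on the state of the vehicle cells. A day after alectinib removal, ALK may still be off. Adding more alectinib then changes little, exaggerating tolerance, while ML162 acts on cells that remain ALK-inhibited. Growth-rate correction relies on those same wells and cannot repair this.

The first two steps below matter most.

1. Repeat the exact rinsing and replating procedure. Harvest on days 0, 1, 3, 7 and 15, and whenever plates are dosed or read.
2. Blot phospho-ALK and total ALK, including untreated parental cells and persisters left on alectinib. From each phospho/total ratio r, calculate recovery as (r_washout − r_on-drug)/(r_parental − r_on-drug). Zero means continued suppression and one means full recovery. Do not rely on ERK or AKT, which EGFR/HER3 can reactivate independently.
3. Pilot the assay length in parental cells, since three days may reveal little alectinib response even in sensitive cells. Extend it or report IC30 if needed.
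4. Compare parental cells, persisters on drug, freshly washed persisters and persisters at the first time ALK recovers. Avoid an arbitrarily long rest, because tolerance is reversible. Show change from time-zero counts beside normalised viability.
5. In recovered cells, test ML162 with and without alectinib. Recheck tolerance, corroborating it with caspase activity normalised to viability. Killing by ML162 alone supports independence from ALK inhibition, whereas losing both tolerance and sensitivity settles nothing.
6. Meanwhile, replace "monotherapy" with "in inhibitor-free medium one day after washout", and state that ALK may have remained suppressed.

The evidence for slow recovery is narrow, and drug retention inside cells is only a plausible explanation. Her curves may be biased a little or a lot, and ML162 may well work alone. These controls let her check in her own line.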